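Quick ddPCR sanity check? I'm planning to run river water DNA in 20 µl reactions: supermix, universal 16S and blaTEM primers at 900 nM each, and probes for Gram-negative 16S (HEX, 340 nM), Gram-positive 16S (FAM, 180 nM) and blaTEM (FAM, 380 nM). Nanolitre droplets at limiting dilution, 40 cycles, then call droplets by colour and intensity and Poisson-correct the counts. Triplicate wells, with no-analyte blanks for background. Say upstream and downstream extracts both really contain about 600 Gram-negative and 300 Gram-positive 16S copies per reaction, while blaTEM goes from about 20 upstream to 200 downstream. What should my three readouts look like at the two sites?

The obvious expectation is two flat 16S readouts and a tenfold rise in blaTEM. Per microlitre of reaction, that's about 30 Gram-negative and 15 Gram-positive copies at both sites, with blaTEM going from 1 to 10. If you read roughly 15,000 one-nanolitre droplets per well, you'd see around 440 HEX positives and 220 low-FAM positives at each site, while the high-FAM cluster grows from about 15 droplets to 150.

What could undo that is the shared FAM channel. If droplets often held both a Gram-positive 16S copy and blaTEM, the brighter signal could hide the dimmer one, and Gram-positives would appear to fall downstream. But across about 20,000 droplets, only 1.5% carry Gram-positive 16S and at most 1% carry blaTEM. That gives roughly three double occupants per reaction, so miscalling every one would cost about 1% of the Gram-positive count, well below its sampling noise of roughly 7% per well. The twofold difference in probe concentration should also give distinct FAM bands, which you'll see on the amplitude plot when setting gates.

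The upstream blaTEM count will be your least precise number, with counting error of roughly 25% per well, or 15% with the triplicates pooled. Your blanks will show any reagent background to subtract. The measured increase could therefore come out at eightfold or twelvefold, but it will be unmistakable.

So the obvious reading holds. After Poisson correction, expect about 600 Gram-negative and 300 Gram-positive copies per reaction at both sites, and about 20 versus 200 for blaTEM. That is a rise from roughly 0.02 to 0.22 blaTEM copies per 16S copy.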